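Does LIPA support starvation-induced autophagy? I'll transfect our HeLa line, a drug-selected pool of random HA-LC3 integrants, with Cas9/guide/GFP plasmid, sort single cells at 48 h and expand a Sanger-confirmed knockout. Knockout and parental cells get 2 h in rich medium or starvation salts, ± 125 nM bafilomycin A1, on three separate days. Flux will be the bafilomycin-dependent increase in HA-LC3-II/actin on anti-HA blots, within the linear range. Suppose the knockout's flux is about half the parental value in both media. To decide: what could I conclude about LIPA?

I picture the cell that lands in the sorting well. It carries its own HA-LC3 insertions, with their particular copy number and chromatin surroundings, and passes them to its descendants. The parental pool averages many such cells, whose expression can easily differ severalfold.

When I starve this clone, it lipidates tagged and endogenous LC3, and bafilomycin lets both accumulate. My blot sees only the tagged share. If the clone makes half as much reporter, perfectly normal autophagy gives about half the HA-LC3-II increase relative to actin, in either medium. That requires only an ordinary twofold expression difference, and three assay days would faithfully reproduce it.

Could the clone instead have a peculiar starvation response? That is possible, but halving both values leaves the fold induction unchanged, so there is no altered response to explain. Weeks without LIPA could also load its lysosomes with lipid and slow turnover generally, but this measurement cannot distinguish that from lower reporter expression.

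I could not conclude that LIPA supports autophagy. The likeliest explanation is a clone expressing less HA-LC3, with its proportional starvation response intact. I would compare reporter mRNA and total HA-LC3 between the lines, then measure endogenous LC3-II flux in several knockout and control clones, or in edited pools. Restoring LIPA in this same clone, against empty vector, would hold the insertions constant. If endogenous flux is low and is rescued, LIPA supports autophagic flux generally, while a starvation-specific role would also need reduced induction.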